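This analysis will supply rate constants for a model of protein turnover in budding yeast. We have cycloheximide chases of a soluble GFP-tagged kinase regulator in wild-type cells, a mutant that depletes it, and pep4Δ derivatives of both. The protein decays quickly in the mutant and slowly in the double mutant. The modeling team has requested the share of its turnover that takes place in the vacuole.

We will label the difference between decay rates "Pep4-dependent" until delivery is shown. Deleting PEP4 can stabilize protein outside the vacuole, possibly through nutrient signaling, although that mechanism remains untested. Subtraction could therefore assign most turnover to a compartment that contributes none.

The label "vacuolar" will require rescued protein inside CMAC-stained vacuoles, plus luminal fluorescence and Pep4-dependent free GFP in the protease-competent mutant. We will also compare phosphatase-treated and untreated extracts, since lost phosphorylation would suggest an upstream effect. If rescue is cytoplasmic, the model will leave the compartment unassigned.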